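# Getting usable RNA from iron- and heme-starved *Haemophilus influenzae*

In some *H. influenzae* strains seeded in low heme and then deprived of iron and heme, RNA yields are already too erratic for Q-PCR when viable counts peak. Sampling just before counts fall therefore does not rescue the experiment. Growth looks normal for about 90 minutes, and counts can drop by as little as about a third over the next hour. The evidence on timing is thin, and how early the RNA becomes unreliable isn't established.

The cause is too little heme in the seed culture. The cells may need more internal heme to keep respiring, but the RNA scatter could also be partly technical, with starved samples holding too little for consistent extraction.

Seed these starvation-sensitive strains in 2 μg/ml heme instead of 0.1 μg/ml. Grow the seed for two hours at 37°C in brain heart infusion with 10 μg/ml β-NAD, and wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into the same broth with β-NAD and 150 μM deferoxamine, without added heme. This preserves viability and gives consistent transcript data, with iron and heme regulation still evident. Extra heme may soften starvation and reduce the number of responsive genes, so use the lowest level that works. When comparing strains, use one level that all tolerate, or strain and seed effects will be confounded.

Colony counts measure recovery on agar, not RNA quality, and a peak can hide stalled or dying cells. Still, a later decline shouldn't be assumed to mean bad RNA in every system, and the timing and heme requirement may change with the strain or medium. In any similar experiment, count every 30 minutes until at least 40 minutes past the last sample. If counts fall even modestly, check the earlier RNA before trusting or discarding it.

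Before costly transcriptomics on an unfamiliar strain, compare your usual seed with 2 μg/ml heme, using three independent cultures each. At every sampling time, measure RNA yield, spike-in recovery, and *hitA* or *tbp1* normalized to *gyrA*, against a replete control. If spike-in recovery varies, fix the extraction or increase the input first.

The 0.1 μg/ml seed is right for strains that keep growing and give reproducible transcripts. If survival is your only endpoint, the decline is the result and needs no correction. Keep your usual seed if it gives consistent RNA and clear regulation, even if counts dip later. Otherwise, use 2 μg/ml, and if that also fails despite good spike-in recovery, try more seed heme or shorter starvation.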